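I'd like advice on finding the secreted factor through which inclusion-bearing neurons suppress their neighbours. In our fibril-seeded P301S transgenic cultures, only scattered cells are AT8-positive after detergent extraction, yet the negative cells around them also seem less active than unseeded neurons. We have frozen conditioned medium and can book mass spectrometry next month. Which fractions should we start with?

Most people would fractionate the medium first, but your neighbours may have their own tau pathology, hidden by extraction. Evidence is limited and varies between labs, so check by staining seeded and unseeded cultures for AT8 without extraction.

If staining separates them, score diffuse or punctate early pathology separately, then compare the remaining negative neighbours' activity with unseeded P301S neurons. If both stain strongly, make that comparison using MC1, pFTAA or extraction, without an early class.

Consider fractionation only if the deficit persists. Even then, undetected pathology or altered synaptic input could explain it.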